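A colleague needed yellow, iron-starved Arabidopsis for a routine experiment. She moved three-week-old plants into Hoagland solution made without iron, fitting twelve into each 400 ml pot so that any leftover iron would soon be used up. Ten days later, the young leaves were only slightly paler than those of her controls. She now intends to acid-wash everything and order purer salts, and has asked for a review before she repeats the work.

Repeat the experiment with one plant per 400 ml, keeping manganese and zinc at normal Hoagland strength, and add pots for replication.

Packing the pots probably worked against her. Starved roots induce IRT1, which admits manganese and zinc as well as iron, and NRAMP1, which imports manganese. Accumulation of these two metals appears to cause part of the yellowing. Supply per plant is concentration × volume ÷ plant number, so each of her plants had a twelfth of what a lone plant would get. Purer salts would not restore that supply.

She should keep sulphate sufficient, change all solutions on one schedule, and grow the iron-supplied controls singly too. She can then compare chlorophyll per unit area in leaves formed after the transfer. If symptoms remain mild, she should measure leaf manganese, zinc and iron before pursuing contamination, since a greener leaf does not necessarily hold more iron.

The evidence for the density effect is limited, so a few extra pots with four and twelve plants would show how much it matters in her chamber.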